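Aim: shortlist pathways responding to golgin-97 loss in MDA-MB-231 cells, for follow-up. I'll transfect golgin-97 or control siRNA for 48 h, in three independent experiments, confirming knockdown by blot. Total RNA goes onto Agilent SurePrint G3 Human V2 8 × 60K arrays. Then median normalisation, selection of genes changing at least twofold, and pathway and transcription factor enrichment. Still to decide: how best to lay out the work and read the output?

With about 60,000 probes, could noise alone fill a twofold list? It would need to produce an average difference of one log2 unit across three independent experiments. For well-expressed probes, assuming a rough standard deviation of 0.2 to 0.3 per array, the standard error of that difference is about 0.2, so chance hits should be rare. Probes near background are noisier, but routine detection filtering removes most of them. Scattered false hits are also unlikely to converge on one pathway, and the output is only a shortlist for follow-up. The twofold rule is adequate for that purpose.

Each experiment should have its knockdown and control transfected, harvested and extracted side by side, at similar confluence, with a parallel well for the blot. After checking RNA integrity, I'll label all six samples in one batch and hybridise them in one colour at randomised positions on a single eight-array slide. Keeping the replicates unpooled lets me see whether they agree.

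For analysis, I'll drop flagged features, keep probes detected in all three samples of at least one condition, log-transform and median-normalise. GOLGA1, which encodes golgin-97, should be down. I'll calculate knockdown-to-control ratios within each experiment, collapse probes to genes, and select those averaging at least twofold with the same direction in all three pairs. Up and down lists will go into enrichment separately, using the detected genes as background and false discovery rate correction. Overlapping terms driven by the same genes count as one lead, and an enriched transcription factor is a candidate regulator.

I'll go ahead with three matched pairs on one slide, rank pathways by enrichment and consistency, and take the top few into qPCR and a pathway activity assay, using fresh cultures and a second siRNA.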